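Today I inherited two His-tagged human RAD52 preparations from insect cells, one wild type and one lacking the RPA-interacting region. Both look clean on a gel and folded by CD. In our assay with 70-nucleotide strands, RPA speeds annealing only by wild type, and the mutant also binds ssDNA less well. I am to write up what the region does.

Before writing, I must find out whether this deletion simply makes more closed rings. Compared with open rings, they can bind ssDNA some tenfold more weakly and miss out on RPA stimulation, while looking identical by gel and CD. That could mimic both defects. Evidence for mixtures differs among labs, so I will check ours by high-resolution cation exchange, expecting open rings first. Tags and deletions move peaks, so electron microscopy must confirm them. I will then reassay equal concentrations of open rings. Only defects that persist suggest a role beyond ring opening.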